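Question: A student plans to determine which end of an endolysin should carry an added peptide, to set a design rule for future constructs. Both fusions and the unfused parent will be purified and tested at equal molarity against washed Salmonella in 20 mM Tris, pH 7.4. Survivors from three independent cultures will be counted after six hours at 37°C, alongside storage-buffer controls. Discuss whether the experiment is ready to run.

Model answer: The design draws a general ranking from a single set of conditions. Because different molecules can peak in different surroundings, such a ranking rewards closeness to the chosen setting and may reverse elsewhere. Enzymes that soften plant tissue illustrate this: compared in one neutral buffer, an effective acid-preferring enzyme can seem almost powerless.

Here the competitors are the three constructs, and the shared setting is Tris at pH 7.4. If it suits one fusion badly, the student will wrongly infer that a peptide at that end cannot give killing, and carry the mistake into every later design. Replicates and controls would not expose it.

The plan therefore needs widening. A peptide-fused endolysin can give negative viable-count results in this salt-free buffer and still kill when the pH is raised slightly or HEPES is substituted, for reasons not yet understood. All three proteins should be tested in 20 mM Tris and 20 mM HEPES, each at pH 7.4 and 8.0, with neutralised samples plated at 0, 1, 3, 6 and 12 hours. The student should calculate log10(control CFU/treated CFU), matching buffer, pH and time, and prefer one end generally only if its advantage holds across the conditions that permit killing.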